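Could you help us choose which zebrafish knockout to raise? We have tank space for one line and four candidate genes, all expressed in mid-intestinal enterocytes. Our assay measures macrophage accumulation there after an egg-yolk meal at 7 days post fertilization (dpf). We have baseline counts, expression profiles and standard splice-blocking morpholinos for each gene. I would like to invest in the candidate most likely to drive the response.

Put 6 dpf larvae directly into fish water containing 20 µM of each morpholino, one target per dish, for 24 hours before the meal and throughout the response. This tests each gene when it matters. A ranking from egg injections would be unreliable because their effect has mostly faded by then. Your existing oligos need no delivery reagent, since the specialized enterocytes drink them in and enough reaches the RNA.

1. **Set up the comparison.** Budget 40 nmol per 2 ml dish, and include siblings in matched control oligo. Give long-lived proteins roughly 48 hours of exposure.
2. **Prove the route in your hands.** Its track record is short. Bathe GFP-expressing fish in untagged anti-GFP oligo for 48 hours and look for modest intestinal dimming, using integrated density − (area × mean background).
3. **Identify the treated cells.** Fluorescein-tagged oligo should label the region that stains after two hours in 10 mg/ml horseradish peroxidase. Confirm by cytometry that cytokeratin-positive cells contain it while neutrophils and macrophages do not. Make your counts in this region.
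4. **Quantify each knockdown.** Using tagged oligos, dissect 50–100 guts per group, sort the fluorescent cells, and compare target and control by quantitative RT-PCR. Unsorted tissue would understate depletion. Any translation blockers you add will need a protein assay.
5. **Challenge the hits.** Require a second, independent oligo to agree, and choose the final dose from a series spanning 20 µM. Feed fluorescent microspheres to rule out differences in consumption or passage.
6. **Choose the line.** Favour the gene whose verified knockdown most consistently reduces accumulation.

Keep the negative candidates on your reserve list, because depletion is partial and varies between targets. Your knockout may also show additional phenotypes, since the soak cannot be assumed to affect the anterior intestine or other organs.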